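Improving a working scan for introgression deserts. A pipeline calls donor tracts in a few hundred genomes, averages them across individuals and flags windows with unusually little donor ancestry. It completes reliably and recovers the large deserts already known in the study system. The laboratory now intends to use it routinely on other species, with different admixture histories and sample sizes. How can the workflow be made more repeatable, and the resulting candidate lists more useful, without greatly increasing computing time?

The most useful change is to judge each desert against a neutral expectation for that dataset, because a fixed cutoff means different things as admixture age, proportion and sample size change.

1. Freeze the working version. Use Snakemake or Nextflow, pinned software, recorded seeds and one configuration file per species. Keep a small dataset containing known deserts as a regression test.
2. Mask unreliable sequence. Report callable fraction and informative marker density per window, and treat poorly covered windows as missing, since undetectable ancestry looks like a desert.
3. Calibrate cheaply. Simulate a few hundred neutral replicates of ancestry tracts in msprime, matching history, sample size and recombination. Set thresholds from the longest desert per genome, and run only a few replicates through the full caller to estimate missed tracts.
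4. Reuse cached calls. Scan at about three window sizes, in genetic distance where possible, and vary the posterior threshold and bootstrap individuals to assess stability. Handle sex chromosomes separately.
5. Check resolution where ancestry is old and rare. Short tracts can be missed in every carrier, especially where recombination is high, and bootstrapping won't reveal this. Run a second caller on a few chromosomes and trust only scales where the maps agree, possibly several megabases.
6. Merge adjacent hits and rank the regions. Give observed and expected ancestry, empirical significance, stability, recombination rate and genes.

Where the history is poorly known, simulate two or three plausible scenarios and prioritise candidates that survive them all. Before each new species, also insert artificial deserts into the simulations to find the smallest detectable size, so that an empty list can be interpreted.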